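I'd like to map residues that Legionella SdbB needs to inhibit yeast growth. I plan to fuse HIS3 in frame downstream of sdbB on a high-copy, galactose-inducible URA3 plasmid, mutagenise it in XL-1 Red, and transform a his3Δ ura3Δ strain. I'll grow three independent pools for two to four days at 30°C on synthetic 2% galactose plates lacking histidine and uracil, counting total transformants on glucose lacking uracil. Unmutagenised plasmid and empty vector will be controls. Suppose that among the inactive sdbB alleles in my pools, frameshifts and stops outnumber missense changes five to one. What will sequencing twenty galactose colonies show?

The five-to-one ratio describes the pool before selection. Galactose induces SdbB and so selects for lost toxicity, but omitting histidine also demands translation through to His3. Stops and frameshifts generally fail that second requirement, while inactive missense alleles can satisfy both.

The high-copy plasmid and strong promoter could weaken this filter, because modest amounts of His3 support growth. Readthrough or internal initiation might therefore rescue some truncations. However, roughly one in five would have to form colonies as readily as missense alleles just to equal their number. These events are usually inefficient, and premature stops also promote message decay. Some escape is plausible, particularly among small, late colonies, but dominance is unlikely.

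XL-1 Red also mutates the rest of the plasmid. A weakened promoter could lower SdbB below its toxic level while supplying enough His3, giving a colony with an unchanged coding sequence. This requires a partial defect in a fairly small target, so it should be a minority outcome. The His3 tag could itself impair SdbB, but the unmutagenised control would expose that by growing on the selection plates.

Most of the twenty colonies should therefore carry full-length, in-frame sdbB with missense changes, rather than the roughly seventeen truncations and three missense alleles expected without histidine selection. A few escapees or unchanged sequences are possible. Retransformation will confirm plasmid linkage, and checking fusion abundance will help distinguish functionally important residues from changes that merely lower protein levels.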